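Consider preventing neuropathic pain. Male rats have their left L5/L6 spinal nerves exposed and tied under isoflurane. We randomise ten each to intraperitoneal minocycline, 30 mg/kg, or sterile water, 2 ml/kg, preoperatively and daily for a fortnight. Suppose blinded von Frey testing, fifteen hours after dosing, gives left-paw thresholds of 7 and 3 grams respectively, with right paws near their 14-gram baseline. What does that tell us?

It tells us that minocycline, started before the injury and continued daily, partly prevents the mechanical hypersensitivity that follows spinal nerve ligation in male rats. Thresholds fall from about 14 grams to 3 with vehicle, but only to 7 with the drug. Provided that gap is clear against the variation between animals, we have substantial but incomplete protection.

Randomisation and blinding let us attribute the difference to treatment. The right paws help too: if minocycline were sedating the rats or dulling sensation generally, we would expect their thresholds to rise, yet they stay near baseline. Testing fifteen hours after dosing also puts us well past the peak drug concentration.

Could exposing the nerves, or injecting water every day, have made the paws sensitive? To explain a threshold of 3 grams, either would need a large, lasting effect confined to the left side. The injection is only about half a millilitre for a 250-gram rat, and any general sensitisation from abdominal irritation or handling should also show in the right paws. The surgery is one-sided, but the wound is in the back, and exposure alone ordinarily changes paw thresholds slightly and briefly compared with tying the nerves. Above all, both groups have the same operation and the same injection schedule, so these procedures cannot account for the gap between 7 and 3 grams.

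We can therefore conclude that this regimen reduces the development of mechanical allodynia in the injured paw over the fortnight of treatment, while leaving normal withdrawal responses on the other side intact.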